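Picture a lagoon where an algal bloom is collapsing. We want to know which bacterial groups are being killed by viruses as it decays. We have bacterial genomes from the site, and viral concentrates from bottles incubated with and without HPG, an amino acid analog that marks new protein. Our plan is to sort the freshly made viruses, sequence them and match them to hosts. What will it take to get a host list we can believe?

You can only assign hosts to viruses that the sorter saw. Virions are barely detectable, so the familiar half-hour click can leave them buried in noise, and their hosts drop off your list.

So give the reaction six hours, keep oxygen out and use very little dye. Argon protects the catalytic copper(I), and scarce dye probably sticks less where it shouldn't. You can get brighter particles, a darker background and DNA that still amplifies.

Wash your concentrates and bubble all solutions with argon. In about 250 microliters, you want 0.1 micromolar AF647-picolyl-azide, 0.5 millimolar copper sulfate, 2.5 millimolar THPTA, and 25 millimolar each of sodium ascorbate and aminoguanidine, freshly mixed. Leave it sealed and dark at room temperature, with little headspace.

Wash again, add SYBR Gold, chill, and sort within twelve hours against the identically treated no-HPG control. Then lyse, amplify, sequence and predict hosts.

Six hours isn't a proven optimum, so check thirty minutes alongside at the same settings. And remember that RNA viruses and very small genomes may still escape you.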